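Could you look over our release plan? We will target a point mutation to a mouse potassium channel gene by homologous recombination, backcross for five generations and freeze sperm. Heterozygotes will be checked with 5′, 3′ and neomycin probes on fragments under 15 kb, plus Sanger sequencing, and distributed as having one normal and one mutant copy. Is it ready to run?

Your checks all look through the same small window, and whatever deceives one such test deceives the rest. Bacterial taxonomists can get the same wrong genus from every tree method because all start from one flawed alignment.

For you, the deceiver would be a tandem duplication bigger than those fragments, with a normal copy next to the mutant. The other chromosome would explain away its band, and you'd ship mice with an uncounted normal gene.

Perfect blots and a mixed peak can't prove replacement, so add one step before freezing. Show that homozygotes have no normal sequence, or run digital PCR on heterozygotes against wild type. Release the line at two copies, normal to mutant 1:1, and hold it at three copies, 2:1.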